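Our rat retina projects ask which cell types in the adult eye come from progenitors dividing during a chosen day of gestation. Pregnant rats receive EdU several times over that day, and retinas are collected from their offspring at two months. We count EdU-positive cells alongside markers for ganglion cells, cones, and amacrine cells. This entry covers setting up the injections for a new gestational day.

1. Establish survival before maximizing labeling. Injections spaced tightly enough to catch every S phase can leave almost no living offspring.
2. Pilot four injections six hours apart. This spacing comes from ICR mice given 15 mg/kg per injection and needs validation in rats.
3. Follow litters through nursing, since losses appear as stillbirth or abandonment. If many die, give fewer, more widely spaced injections.
4. Repeat the pilot for each gestational day, because tolerance may change overnight.
5. Then compare labeled-cell density with single-injection controls to learn what coverage the survivable schedule provides.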